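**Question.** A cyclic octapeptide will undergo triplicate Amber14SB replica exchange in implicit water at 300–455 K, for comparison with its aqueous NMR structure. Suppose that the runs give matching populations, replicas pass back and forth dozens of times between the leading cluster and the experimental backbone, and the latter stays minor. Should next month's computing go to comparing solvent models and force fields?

**Model answer.** Crystal packing cannot explain the mismatch, because the reference is a solution structure.

The repeats do share one protocol, and repetition conceals any error built into it. Similarly, resampling plankton RNA reads cannot expose feeding predictions that depend on the reference database. In cyclic peptides, repeats can all stick behind a barrier that requires neighbouring ψ angles to flip together, so that the solvent is blamed unfairly.

That explanation needs crossings to be rare or one-way. Here replicas enter and leave both conformations dozens of times, so the imbalance reflects the model's equilibrium preference. Schedule the comparison, keeping the existing temperature ladder and changing solvent and force field one at a time.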